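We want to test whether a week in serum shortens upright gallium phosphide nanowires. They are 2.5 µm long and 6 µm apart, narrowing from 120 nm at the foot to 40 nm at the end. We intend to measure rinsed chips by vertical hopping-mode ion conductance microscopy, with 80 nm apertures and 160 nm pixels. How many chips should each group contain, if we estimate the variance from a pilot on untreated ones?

Before estimating variance, consider that nearly all the surface you want to measure lies along the line of approach. A probe triggered by reduced current can travel down beside such a surface without responding, probably because little of the current is blocked. Repeating the measurement repeats the omission.

Sharp silicon needles can be missed in this way. For gallium phosphide it is a suspicion, but your walls are about 1° from vertical and the ends are half the aperture's width. Your pilot might describe substrate noise and occasional hits, giving a meaningless sample size. Both groups could then look flat despite real shortening.

Settle detection first, because steep, fine structures can vanish in vertical hopping and appear when the approach is tilted. On an untreated chip of known wire length, scan one field vertically and again with the pipette and hopping axis 33° above the surface. For the latter, use hops over 4.6 µm and rotate the data into substrate coordinates. A usable method should recover the spacing and lengths seen by electron microscopy, and leave the wires undamaged. Run the pilot with a method that passes, and calculate your group size from the variation between chip means and the smallest shortening that matters to you.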